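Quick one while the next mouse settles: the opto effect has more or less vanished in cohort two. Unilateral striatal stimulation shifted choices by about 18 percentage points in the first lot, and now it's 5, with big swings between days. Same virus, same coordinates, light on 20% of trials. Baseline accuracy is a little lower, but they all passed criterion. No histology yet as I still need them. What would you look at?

I'd check light delivery first. A worn patch cord, loose sleeve or failing rotary joint would explain both a smaller effect and the daily swings, and takes minutes to test.

- Measure power at the cord tip with your actual pulse settings, while flexing the cord and turning the joint, and compare it with cohort one. Changes beyond about 10 to 15% point to a bad component. Clean the ferrules, replace loose sleeves, and confirm that the light still comes on at the right point in the trial.

- Weaker expression or shifted fibres come next, especially if some mice never respond. Compare virus lot, freeze-thaw history, surgeon and time since injection. If they're under about four weeks, wait and retest. Otherwise, more power may rescue a marginal animal.

- The mice may be solving the task differently, given the lower accuracy. Stimulation usually shifts uncertain choices most, and lapses or an existing bias towards the stimulated choice can hide it. Compare cohorts at matched difficulty, drop disengaged stretches by a fixed rule, and check that choices are coded relative to each mouse's implanted hemisphere.

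Some of the swing will just be sampling. With 300 trials, you'd have only 60 light trials, giving a standard error of about 7 points per session. Pool sessions and plot each mouse with a confidence interval. Mice dipping together on the same days suggests the rig, while consistent responders and non-responders suggest expression or placement.

If the rig checks out, the quickest test without histology is open-field rotation. Give around ten 10-second trains at your usual settings, a minute apart, after that day's session. Direct-pathway activation typically turns mice contralaterally, and indirect-pathway activation ipsilaterally. Clear turning shows that the opsin and fibre work, though its absence is less conclusive.

For non-responders, try a short series up to about twice your usual power, with a no-opsin control if you have one. If they stay flat, perfuse the weakest one early before committing weeks more to the cohort.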